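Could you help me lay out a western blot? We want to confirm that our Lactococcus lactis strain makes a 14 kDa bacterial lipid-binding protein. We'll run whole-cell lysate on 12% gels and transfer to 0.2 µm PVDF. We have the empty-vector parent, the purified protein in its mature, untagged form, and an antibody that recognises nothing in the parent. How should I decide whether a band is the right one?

The usual fear is that the antibody will pick up a host protein of similar size, but its silence on the parent answers that.

I would think more about the fact that your reference is clean, while your unknown comes with the contents of a whole cell. A measurement can respond to a substance's surroundings as well as to the substance, so identical molecules in different mixtures needn't give identical readings.

Your reading is band position, and lysate can alter it. The small fimbrial subunit CfaB runs higher on 12% gels in E. coli lysate than it does when purified, and adding lysate to the purified material lifts its band too. That evidence covers one protein in one gel system, so for Lactococcus it is only a suspicion. But if your protein is slowed likewise, you could mistake a correct product for an oversized one and abandon a good strain.

Use purified protein mixed into lysate as your positional reference from the first gel. Grow the parent and test strains alike, and match cell equivalents per lane. Before adding sample buffer, spike a portion of parent lysate with enough standard to give roughly the test band's intensity. Run pure standard, spiked parent, test lysate and plain parent side by side. The first two lanes will show whether there is a shift, and repeat runs will tell you what tolerance to allow. Accept a band that aligns with the spiked standard and is missing from the plain parent.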